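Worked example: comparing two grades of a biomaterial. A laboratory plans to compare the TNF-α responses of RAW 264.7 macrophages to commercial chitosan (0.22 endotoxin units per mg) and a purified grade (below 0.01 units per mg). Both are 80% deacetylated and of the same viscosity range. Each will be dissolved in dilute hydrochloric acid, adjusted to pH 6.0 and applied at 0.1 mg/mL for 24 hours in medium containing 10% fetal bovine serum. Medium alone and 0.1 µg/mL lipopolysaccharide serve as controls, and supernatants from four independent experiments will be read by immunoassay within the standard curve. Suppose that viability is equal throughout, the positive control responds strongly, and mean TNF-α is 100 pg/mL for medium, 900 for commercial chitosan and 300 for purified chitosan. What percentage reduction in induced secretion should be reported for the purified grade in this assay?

The immunoassay measures all secreted TNF-α, including basal output. With no induction, both grades would read about 100 pg/mL, and with no difference between grades, they would match each other. Cell loss or assay saturation could distort the comparison, but viability is equal and the readings lie within the standard curve.

Endotoxin, other impurities and the polymer itself can all produce the signal. The commercial grade supplies 0.022 endotoxin units per mL, roughly 2 pg/mL of lipopolysaccharide, which is low for a response of this size on its own. The difference therefore need not be due solely to endotoxin removal, but its cause does not alter the measured reduction.

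Primary or human macrophages might respond differently. That would limit extrapolation, but it has no bearing on a figure reported for this assay, in which both grades were tested on the same cells.

After subtraction of the medium value, induced secretion is 900 − 100 = 800 pg/mL for commercial chitosan and 300 − 100 = 200 pg/mL for purified chitosan. The figure to report is (800 − 200)/800, a 75% reduction in induced TNF-α secretion in RAW 264.7 cells under these conditions.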